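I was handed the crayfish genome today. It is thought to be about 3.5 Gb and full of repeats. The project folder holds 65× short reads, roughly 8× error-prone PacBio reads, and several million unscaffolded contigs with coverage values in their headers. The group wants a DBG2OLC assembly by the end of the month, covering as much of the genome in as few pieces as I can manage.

My instinct is to use everything, but these contigs are only landmarks for matching long reads. Deep ones are probably merged repeats that would pair the wrong reads, and faint or tiny ones tell me little. So I'll plot depth by length, see where the long contigs settle, and keep those over 300 bp at roughly 50–150% of that depth. Even if most contigs and nearly half the bases go, the long reads can supply the sequence, and the draft may come out bigger and less fragmented. That isn't widely tested, so I'll also run the untouched set with the same settings.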